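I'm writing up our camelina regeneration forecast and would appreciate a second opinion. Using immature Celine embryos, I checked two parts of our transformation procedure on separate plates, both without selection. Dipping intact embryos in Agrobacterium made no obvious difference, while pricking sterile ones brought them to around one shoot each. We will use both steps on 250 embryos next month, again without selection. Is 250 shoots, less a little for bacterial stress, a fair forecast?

That forecast could be less than half of what you get, because it assumes inoculation acts the same way on intact and wounded tissue. In immature camelina embryos, inoculation can have no effect alone yet raise shoot numbers two- to threefold after pricking. Neither of your checks could reveal that. Run the steps together as follows.

1. Collect embryos 12–14 days after pollination, at the mid-walking-stick stage (1.2–1.6 mm), and give them three days of pre-culture.
2. Set up at least three dishes of 20 for pricking plus inoculation, which is the essential group. Alongside it, run equal groups with neither step, each step alone, and pricking plus a bacteria-free mock inoculation.
3. Where pricking is required, pierce the hypocotyl three to five times with a 0.3 mm needle directly before inoculating.
4. Use a suspension at OD600 0.3–0.6 containing 150 µM acetosyringone. Infiltrate at 450 mbar for three minutes, vent slowly, leave for twelve minutes, and blot.
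5. Keep the embryos in darkness at 21°C for 48 hours of co-cultivation.
6. Move them through shoot initiation for four weeks, elongation for two, and rooting for four. Use 150 mg/L Timentin for all groups, with no hygromycin.
7. Work out adventitious shoots per starting embryo, treating each dish as one replicate. Compare the gain from inoculation in pricked embryos with that in intact embryos.

Your forecast is 250 multiplied by the combined group's yield. Since next month's batch will begin before that result arrives, provisionally allow three shoots per embryo, or 750 shoots. Count again during elongation before you pour rooting medium.

Support for this boost is still preliminary, and it may differ with your line and strain. If the mock group does equally well, media or handling is the likelier cause. Do not carry the increase into any forecast for hygromycin plates.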